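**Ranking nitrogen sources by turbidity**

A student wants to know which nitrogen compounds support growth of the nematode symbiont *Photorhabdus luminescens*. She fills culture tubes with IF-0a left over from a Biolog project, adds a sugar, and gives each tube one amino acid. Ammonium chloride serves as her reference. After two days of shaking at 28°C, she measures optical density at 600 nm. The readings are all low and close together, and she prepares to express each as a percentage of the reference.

A culture's yield reflects the nutrient under test only if the rest of the medium permits growth. For *Photorhabdus*, IF-0a is reported to hinder growth as well as respiration, so even a dye-free assay can give false negatives. The ammonium reference is also unsuitable, since the organism appears to need organic nitrogen. Dividing by that reading would mostly magnify noise.

The student should repeat the experiment in ammonium-free M9 salts (12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, pH 6.8) with 20 mM D-mannose. Each compound goes into three tubes and is compared with tubes lacking nitrogen, while glutamine or glutamate becomes the positive control. Casamino Acids would obscure this comparison, although a companion carbon screen would need 0.05% in place of the mannose.

These recommendations rest on few strains, and the strength of the inhibition is unknown. She can check it by inoculating both fluids equally, each supplied with mannose and Casamino Acids. Lower turbidity in IF-0a then points to the fluid itself.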